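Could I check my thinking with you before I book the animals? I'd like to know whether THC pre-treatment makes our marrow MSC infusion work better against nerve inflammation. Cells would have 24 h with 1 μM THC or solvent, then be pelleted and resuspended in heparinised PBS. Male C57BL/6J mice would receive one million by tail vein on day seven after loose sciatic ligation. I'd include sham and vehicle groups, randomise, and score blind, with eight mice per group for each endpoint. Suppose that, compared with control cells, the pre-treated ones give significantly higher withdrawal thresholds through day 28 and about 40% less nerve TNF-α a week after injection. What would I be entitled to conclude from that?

One consideration is whether THC changes how many cells reach the nerve. Most intravenous MSCs lodge in the lungs and can act remotely through secreted factors and host immune cells, so nerve arrival is not necessarily the effective dose. Better survival or homing could contribute, but with equal viable numbers injected, either would be a way in which pre-treatment improves the infusion. It would matter only for a claim about potency per cell at the nerve.

Carried-over THC also deserves an estimate, because it is lipophilic and analgesic. Ten millilitres of 1 μM medium contains about 3 μg. Even complete transfer to one mouse would give roughly 0.1 mg/kg, and pelleting discards much of that. Such a single dose could hardly explain lower TNF-α a week later and analgesia three weeks later. Heparin is common to both cell groups and should not create the difference.

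The result would therefore support the conclusion that THC pre-treatment makes this MSC infusion more effective at reducing pain-related hypersensitivity through day 28 and nerve TNF-α at day 14 in male mice with this injury. It would not establish the mechanism or show that lower TNF-α causes the relief. The animals can be booked as planned.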